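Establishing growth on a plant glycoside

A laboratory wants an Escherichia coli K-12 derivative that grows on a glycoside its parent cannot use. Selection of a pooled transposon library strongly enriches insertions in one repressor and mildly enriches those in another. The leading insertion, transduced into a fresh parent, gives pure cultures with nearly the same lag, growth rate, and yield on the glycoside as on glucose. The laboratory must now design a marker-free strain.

The appropriate design is an in-frame deletion of the leading repressor alone.

Enrichment by itself would not have justified that choice. When a parent cannot grow, very slow mutants can dominate a pool, and useful growth may require removing a second repressor with a much smaller score. If pool scores are the only evidence, it is sensible to look for a supported partner and construct both singles and the double together.

Here, however, growth has been observed directly. One disruption in a fresh background supports performance close to that on glucose, without help from other members of the pool. There is no sign of a remaining block for a second deletion to relieve.

The laboratory should delete the coding region while preserving neighboring genes and their expression signals, then sequence the junction. Replicated curves on the glycoside and glucose should compare the deletion with the transductant and the parent, and an assay of spent medium should confirm consumption. If the deletion reproduces the transductant's growth, the design is complete.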